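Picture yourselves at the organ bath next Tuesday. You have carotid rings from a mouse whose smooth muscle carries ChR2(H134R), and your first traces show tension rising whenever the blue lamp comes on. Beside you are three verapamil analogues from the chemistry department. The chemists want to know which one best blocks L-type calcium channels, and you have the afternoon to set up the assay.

Use only light whose contraction nifedipine can abolish. Record plateau tension across intensities from 0.01 to 7 mW/mm², once without drug and once in a saturating 1 µM dose. Find the brightest setting where about 95% of the tension disappears, and work below it, accepting the smaller response.

Why give up force? Because under bright light, calcium apparently comes through ChR2 itself, and even your best analogue will look feeble. Bright light also makes these cells more alkaline, so check intracellular pH before going past 0.1 mW/mm².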